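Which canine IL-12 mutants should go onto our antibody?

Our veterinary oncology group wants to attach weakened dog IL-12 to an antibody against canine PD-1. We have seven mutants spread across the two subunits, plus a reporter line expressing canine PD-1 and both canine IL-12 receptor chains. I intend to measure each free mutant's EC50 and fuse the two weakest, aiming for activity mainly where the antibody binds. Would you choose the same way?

First measure how well each mutant binds intact cells carrying the whole receptor, by flow cytometry against wild type. Do this without the PD-1 antibody, which would mask the differences. Start your fusions with mutants that have lost most of their cell binding but can still trigger the reporter.

EC50 alone can mislead you. For both mouse and human IL-12, anti-PD-1 greatly boosts a poorly binding p40 mutant on PD-1-positive reporters, yet does essentially nothing for a very weak p35 mutant that still binds cells. Probably the antibody supplies missing attachment, which that p35 mutant doesn't need.

Next, titrate each targeted fusion on your line beside the same mutant on an irrelevant antibody, up to concentrations that signal.

Is this sure to work in dog? You can rely on the mouse and human reporter contrast, and on the paired curves to show whether targeting helps on your cells. Using cell binding to order new canine mutants is only worth a try, so keep all seven. Test the poor binders first, and commit to one that shows a clear gain over its control.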